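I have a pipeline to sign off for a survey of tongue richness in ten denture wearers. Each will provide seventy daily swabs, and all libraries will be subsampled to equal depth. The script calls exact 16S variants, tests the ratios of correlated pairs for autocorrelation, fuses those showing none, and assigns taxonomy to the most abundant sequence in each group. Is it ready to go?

Uneven sequencing effort is what people usually query in richness work, and the subsampling handles it. I am more struck by the order of operations: items are declared the same on circumstantial evidence before anyone looks at what they are. If only one representative is then examined, a wrong grouping leaves no trace.

Suppose a Rothia and a Streptococcus keep in step, perhaps by sharing a microhabitat. The script would fuse them under the commoner one's name, and the other would vanish. Suppose instead that two copies from one genome drift, as they probably can when several strains carry different numbers of each. It would report two associated organisms. Richness could err either way, and I have no grounds to assume that the errors cancel.

I won't sign yet. Lack of autocorrelation doesn't place two variants in one cell, and its presence doesn't keep them out of one. The script should output candidate pairs, classify both members against a curated oral database, and run local BLAST against whole genomes of both taxa and their close relatives.

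It may fuse a tightly covarying pair when both match exactly at separate loci in one genome. It must preserve pairs that match different taxa well and each other's genomes badly. Remaining close pairs get richness reported both ways. The method has had little validation, so for each fusion I will compare read ratio with copy ratio and look for swabs where one variant is abundant alone.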